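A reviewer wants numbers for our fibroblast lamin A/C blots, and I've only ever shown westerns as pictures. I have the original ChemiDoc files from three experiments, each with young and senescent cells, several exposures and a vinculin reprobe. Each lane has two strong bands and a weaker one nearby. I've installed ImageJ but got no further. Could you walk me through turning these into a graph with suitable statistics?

Measure lamin A (upper strong band, about 70 kD) and lamin C (about 62 kD) separately, consistently excluding the weaker band.

- In Image Lab, choose the longest unsaturated exposures and export TIFFs for analysis.
- In ImageJ, invert if necessary so bands are bright, and select Integrated Density under Analyze, Set Measurements.
- Box each band with an identical rectangle and press M. Subtract an equal box of nearby background. Repeat for vinculin.
- Divide each lamin by its lane's vinculin, then calculate senescent/young within each experiment.
- Test the three log2 ratios against zero with a two-tailed, one-sample t-test for each isoform.

Plot all three points with their mean and 95% confidence interval. Check that vinculin doesn't shift with senescence, and if it does, normalize to total protein instead.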